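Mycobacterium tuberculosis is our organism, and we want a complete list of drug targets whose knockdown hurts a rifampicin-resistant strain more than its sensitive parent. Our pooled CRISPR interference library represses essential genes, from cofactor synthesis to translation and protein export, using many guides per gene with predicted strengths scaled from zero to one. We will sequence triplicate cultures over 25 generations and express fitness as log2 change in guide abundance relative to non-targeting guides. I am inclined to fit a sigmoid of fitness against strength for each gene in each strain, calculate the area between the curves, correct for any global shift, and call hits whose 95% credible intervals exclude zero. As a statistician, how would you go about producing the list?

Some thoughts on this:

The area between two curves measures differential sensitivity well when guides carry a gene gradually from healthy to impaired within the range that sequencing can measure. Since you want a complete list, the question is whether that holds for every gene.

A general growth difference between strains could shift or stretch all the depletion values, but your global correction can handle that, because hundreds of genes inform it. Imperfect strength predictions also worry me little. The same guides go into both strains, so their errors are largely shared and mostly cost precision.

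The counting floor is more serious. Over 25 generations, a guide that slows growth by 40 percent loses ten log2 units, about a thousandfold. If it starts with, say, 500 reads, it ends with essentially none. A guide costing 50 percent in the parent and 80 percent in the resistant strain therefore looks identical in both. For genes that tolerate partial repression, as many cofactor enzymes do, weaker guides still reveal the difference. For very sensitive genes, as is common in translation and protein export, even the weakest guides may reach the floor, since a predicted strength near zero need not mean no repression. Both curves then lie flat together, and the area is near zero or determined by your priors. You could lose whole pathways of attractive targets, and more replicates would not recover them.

What about a gene just short of that extreme? Its weakest guides might lose four log2 units in the parent and seven in the resistant strain, while all stronger guides disappear from both. That is an eightfold difference in abundance, yet if it spans only a tenth of the strength range, the average gap is 0.3 units. Here the counts contain the answer and the area dilutes it. Such genes need a separate comparison at the weak end, with no requirement that they also pass an area cutoff.

Fit your sigmoids without forcing them through zero or discarding heavily depleted genes. Then calculate both the area and the strain difference in fitted fitness at zero strength, and list genes that either score calls, after correcting for global shifts and multiple testing. Make sure several weak guides agree, because one mispredicted guide can move an intercept. Where every guide reaches the floor in both strains, report the gene as unresolved. I expect a fuller list this way, although the gain depends on your weak-guide coverage.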